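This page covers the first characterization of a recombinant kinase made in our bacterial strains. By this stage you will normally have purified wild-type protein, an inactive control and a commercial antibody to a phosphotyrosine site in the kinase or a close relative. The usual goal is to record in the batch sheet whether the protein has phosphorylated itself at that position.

1. Express a tyrosine-to-phenylalanine mutant of the site alongside both proteins. This is the essential control, because the inactive kinase loses all autophosphorylation and cannot distinguish residues. Matching epitopes and published use are no substitute.
2. Blot the set with candidate antibodies, a general phosphotyrosine antibody and a total-protein probe. Choose by the results, since catalog descriptions do not guarantee performance.
3. Subtract inactive-lane background and divide by total recombinant protein to correct for loading. Omit near-background totals, which give unstable ratios.
4. If the site mutant still reacts, mark the antibody as not site-specific. Do not calculate occupancy from the difference, as the mutant's activity may have changed.
5. If it does not react, confirm that it carries phosphotyrosine elsewhere before naming the site, because an inactive protein would also be blank. A pass applies only to this protein and expression system.
6. Submit ambiguous samples for tandem mass spectrometry when the position matters. Meanwhile, enter "tyrosine autophosphorylation detected, residue not determined" with the antibody's name, and cite any outside mapping separately so readers know what this batch showed.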